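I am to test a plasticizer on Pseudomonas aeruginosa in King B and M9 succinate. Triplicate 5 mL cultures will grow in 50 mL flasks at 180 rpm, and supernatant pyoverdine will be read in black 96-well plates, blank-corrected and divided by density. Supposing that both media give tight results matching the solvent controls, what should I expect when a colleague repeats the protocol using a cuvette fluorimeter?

Both negatives would pass through one piece of equipment, and a weakness there could make them agree falsely. With pyoverdine, a microplate makes me pause. Cultures grown in wells can show no inhibition in either medium when flask cultures show plenty, probably because limited oxygen already restrains the controls. That is why such negatives need a flask retest.

But the bacteria have to be making their pigment in the wells for this to happen. Mine will make it in shaken flasks filled to one-tenth, the very conditions that a retest would use. The plate merely holds the finished supernatant.

I should expect different raw units from the cuvette instrument, but a treated-to-control ratio still near one. I will follow the protocol as written and, if the intervals exclude a meaningful change, report no substantial effect under these culture conditions.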